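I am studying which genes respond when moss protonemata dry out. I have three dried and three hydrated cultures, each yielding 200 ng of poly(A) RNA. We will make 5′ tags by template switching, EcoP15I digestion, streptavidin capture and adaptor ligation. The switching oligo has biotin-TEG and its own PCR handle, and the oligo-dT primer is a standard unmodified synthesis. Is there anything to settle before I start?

Libraries of this kind can contain byproducts of the reverse-transcription primer that survive bead selection and consume reads. Reorder your oligo-dT primer with 5′ biotin-TEG to suppress them, and keep that group on the switching oligo.

This may seem to defeat the capture, because poly(A) ends will now stick to streptavidin. However, your final PCR selects again. It runs between the ligated adaptor and the switching oligo's handle, so fragments lacking that handle should not grow exponentially. Never give the two oligos a common handle.

Use at least 100 ng of RNA and about 1.2 µM of each oligo. Retain biotin-TEG on both primers during the roughly three cycles that make double-stranded cDNA. After digestion, capture and ligation, amplify for about twelve cycles and gel-purify.

Support for the change is slim, and the size of the benefit is unknown. Sequence one hydrated sample first, and determine what share of raw reads contains the primer or its reverse complement. Then compare dried and hydrated cultures as tags per million mapped tags, without correcting for length.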